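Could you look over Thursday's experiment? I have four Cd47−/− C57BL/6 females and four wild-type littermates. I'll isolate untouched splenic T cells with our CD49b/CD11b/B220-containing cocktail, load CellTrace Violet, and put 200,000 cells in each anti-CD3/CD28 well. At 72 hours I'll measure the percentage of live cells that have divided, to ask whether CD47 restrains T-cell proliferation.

Your live gate will include immature NK cells, which escape because they lack those three depletion markers. Knockout spleens contain more, and they divide more in these cultures, so they could distort your comparison.

On Thursday, stain all eight preparations for viability, CD3, CD4, CD8 and NK1.1 before loading dye. Compare CD3−CD4−CD8−NK1.1+ percentages, and seed 200,000 divided by each CD3+ fraction. At 72 hours, repeat the panel and measure dilution only in NK1.1-negative CD4+ and CD8+ cells. If carryover is unequal, confirm your result with sorted T cells from both genotypes.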